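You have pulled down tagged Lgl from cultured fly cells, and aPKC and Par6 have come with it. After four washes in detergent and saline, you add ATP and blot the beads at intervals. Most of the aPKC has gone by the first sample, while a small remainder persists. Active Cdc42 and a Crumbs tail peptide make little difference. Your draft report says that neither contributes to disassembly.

**1. Why is that conclusion premature?**

Phosphate transfer leaves ADP in the kinase, and its departure may be what Cdc42 and Crumbs control. Four washes without nucleotide can empty the site while the proteins stay together. ATP then skips the slow step. The early loss may represent empty kinase, and the remainder may be kinase that kept its ADP.

**2. How should you repeat the experiment?**

Put the ADP back first. Suspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and give half of them 10 µM ADP. Extend loading until ATP-only release stops decreasing, and do not wash afterward. Challenge both halves with buffer, 100 µM ATP, regulators, or both. The regulator mixture supplies 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide. Follow the aPKC-to-Lgl ratio for 15 minutes at 16 °C.

**3. What can you claim if loaded beads need both additions?**

You can say that the regulators promote ATP-dependent disassembly of the ADP-loaded complex. Faster exchange remains an inference until you measure ADP dissociation itself.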